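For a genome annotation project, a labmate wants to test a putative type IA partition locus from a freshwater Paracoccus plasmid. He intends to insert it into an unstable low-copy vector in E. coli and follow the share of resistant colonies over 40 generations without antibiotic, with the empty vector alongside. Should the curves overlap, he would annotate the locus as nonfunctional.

Direct cloning is the natural first attempt, but overlapping curves would not justify that annotation. The functional RA3 cassette, flanked by lac operators on mini-RK2 in E. coli, looks inert until the backbone carries lacIq. Though unproven for his locus, that arrangement is the next thing to try. After a negative, he should bracket the whole locus with symmetric lac operators, add lacIq outside them, and repeat without IPTG beside the equivalent empty vector. Improved retention means annotating it as functional, while another overlap means recording no stabilization under these conditions.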